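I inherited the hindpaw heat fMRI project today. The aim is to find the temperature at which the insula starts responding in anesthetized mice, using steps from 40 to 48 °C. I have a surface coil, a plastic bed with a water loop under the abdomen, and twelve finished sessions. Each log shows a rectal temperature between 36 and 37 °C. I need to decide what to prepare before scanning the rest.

The logs tell me the core was warm, but how did the heat get there? It escapes from nearly the whole mouse and enters only where the body touches the bed. Roughly:

contact temperature − core temperature = (heat loss − metabolic heat) / (contact area × conductance per unit area).

Cool air raises the numerator, and a small loop shrinks the denominator. On a bed like mine, the underside could be at 44–47 °C with the back around 35 °C. Since nociceptors begin responding at 40–42 °C, my baseline might be hotter than several of my stimuli. That could dampen paw responses through diffuse noxious inhibitory control.

Here is my order of work.

1. I will calibrate thin fiber-optic probes on the bench and in the magnet, because the field can make some read several degrees low.
2. I will reproduce the original bed, coil and water settings, put a mouse in the bore and let its rectal temperature settle.
3. I will measure the skin–bed interface over the loop, which is the reading that matters most. Mid-trunk, front, back, scalp and air each get their own column, since a mean would bury a hot spot.
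4. If contact is above roughly 39 °C, I will cut heat loss. Just turning down the bath would chill the mouse. I want a grid inside a chamber with independent floor and shell heating, and air around 36 °C.
5. I will verify that rectal, dorsal and ventral values hold within about 0.5 °C of target.
6. I will measure each stimulus at the paw, which may be cooler than the setting, and compare it with those values.

If I cannot recreate the old setup, I must report that skin temperature went unmeasured, that similar cradles give about 35 °C dorsally and ventral hot spots of 40–47 °C, and that conventional ones like ours fall at the top. I will call this a possible confound. Those ranges rest on little evidence, and the effect on fMRI is untested.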